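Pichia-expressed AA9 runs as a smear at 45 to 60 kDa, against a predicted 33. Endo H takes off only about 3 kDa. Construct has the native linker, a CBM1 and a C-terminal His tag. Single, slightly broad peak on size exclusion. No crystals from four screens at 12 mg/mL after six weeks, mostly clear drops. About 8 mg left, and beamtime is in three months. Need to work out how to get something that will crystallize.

Best bet is to crystallize the catalytic domain alone. The smear is most likely O-mannosylation of the linker, which Endo H won't touch, and the mobile CBM1 adds to the problem.

I'll order the truncation now, ending a few residues past the domain boundary judged from AlphaFold and solved homologues, with all disulfides retained. It must keep the native N-terminal histidine, and should be untagged or have a cleavable C-terminal tag. Allowing four to six weeks to get protein leaves time to screen.

Meanwhile, I'll spend 0.5 mg on limited papain digests at 1:50 to 1:500 by mass, sampling from 30 minutes to overnight and looking for a sharp band around 25 kDa. If one appears, I'll digest 5 mg, stop with E-64, treat with Endo H, load copper and polish by size exclusion. Jack bean mannosidase is the fallback if the sugars block cleavage, though it leaves the flexibility.

Mostly clear drops suggest undersaturation, so I'll rescreen at 20 to 30 mg/mL in low salt, using small drops and microseeding from any hit. An intact mass first will show whether the core is homogeneous. If the truncated protein still smears, I'll move to periplasmic expression in E. coli.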